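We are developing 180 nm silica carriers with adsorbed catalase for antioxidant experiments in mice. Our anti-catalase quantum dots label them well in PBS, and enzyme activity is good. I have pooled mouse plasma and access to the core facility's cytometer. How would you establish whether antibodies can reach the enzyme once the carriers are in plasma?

Plan for a five- to twentyfold weaker signal in 50% plasma, even after removing free catalase. That estimate comes from other coatings, so measure yours.

Load enough carriers that many cross the laser together and scatter exceeds background. At fixed concentration and settings, titrate to saturation in PBS and verified catalase-depleted plasma, reading without washes.

Then run two sequences: plasma, wash, label in PBS; and label, wash, plasma. Full signal in the first excludes enzyme loss, and in the second excludes optical interference. Together they attribute the drop to obstructed binding.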